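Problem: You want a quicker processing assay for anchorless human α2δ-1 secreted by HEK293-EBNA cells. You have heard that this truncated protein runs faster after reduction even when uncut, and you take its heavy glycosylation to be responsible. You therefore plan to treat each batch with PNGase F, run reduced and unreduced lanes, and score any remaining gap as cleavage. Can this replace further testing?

Assessment: It cannot. The protein does run about 20 kDa lower on reduction while staying mostly uncleaved, but the cause is unknown. Your shortcut depends on glycans being responsible. If they are not, a gap could survive digestion and you would pass single-chain material as processed.

Action: Heat samples identically with and without DTT, separate them on a gel that holds 10–25 kDa fragments, and blot for δ or a C-terminal tag. A main band that stays labelled after reduction is uncleaved. Cleavage transfers the label to a small band. An N-terminal tag cannot distinguish these outcomes.

Confirmation: Leave aliquots in PBS with and without 10 mM DTT overnight at 4 °C. Desalt, acquire linear-mode MALDI-TOF spectra in sinapinic acid, and compare the pair. Expect essentially equal masses, whereas cleavage would subtract δ and its glycans. Should the spectra contradict the blot, reduction under denaturing conditions is the first thing to try.

Decision: Drop the PNGase F shortcut, and pass a batch as processed only when its main species loses both C-terminus and mass.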